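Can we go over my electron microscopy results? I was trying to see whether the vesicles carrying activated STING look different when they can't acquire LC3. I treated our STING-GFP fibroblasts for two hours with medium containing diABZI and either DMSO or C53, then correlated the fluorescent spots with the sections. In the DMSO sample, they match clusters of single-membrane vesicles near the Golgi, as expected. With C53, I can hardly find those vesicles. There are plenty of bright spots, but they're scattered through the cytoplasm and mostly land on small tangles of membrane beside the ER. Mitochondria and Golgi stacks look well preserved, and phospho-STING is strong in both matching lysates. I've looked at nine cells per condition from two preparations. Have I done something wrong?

Your microscopy looks sound, although nine cells is preliminary. Good preservation and fluorescence matching the tangles suggest real redistribution. I'd consider three explanations.

1. Most likely, adding C53 with diABZI trapped STING before the Golgi, where it is still phosphorylated but never reaches those vesicles. This may not hold in all cells, so compare each drug alone and both at 30, 60 and 120 minutes, staining for Sec31A, ERGIC-53 and GM130.
2. Overexpressed GFP fusions can zip ER membranes together. Check untreated cells and endogenous STING, and switch to monomeric GFP if only the fusion clusters.
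3. Vesicle formation may depend on lipidation. Test diABZI alone in ATG16L1 knockouts, which also addresses your original question more cleanly.

Start with the fluorescence comparison, and stain for phospho-STING to see whether the tangles themselves signal. Then add C53 when STING peaks at the Golgi, before LC3 puncta form (try 60 minutes after diABZI). Confirm Golgi exit and LC3-II suppression before repeating the EM. Keep your grids, since tomography could reveal ER continuity.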